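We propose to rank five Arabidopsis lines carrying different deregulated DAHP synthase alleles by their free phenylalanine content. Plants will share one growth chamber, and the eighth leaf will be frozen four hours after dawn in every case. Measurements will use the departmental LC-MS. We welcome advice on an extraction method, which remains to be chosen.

Most reviewers would query daily metabolic rhythms, but your fixed harvest time deals with those. My concern is that the lines may differ in fragile precursors as well as product. Working conditions can transform such molecules unnoticed. In sulfamide synthesis, for example, hot base produces unwanted isomers of identical mass, probably by reversibly removing protons.

Your vulnerable compound is arogenate. Ordinary unbuffered extraction converts it to phenylalanine, with readings up to sixfold too high. A line could therefore top your ranking by storing the most precursor.

Please specify that the methanol:chloroform extract will be partitioned with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and kept alkaline after drying by resuspension in 80% methanol with 1 mM NaOH. Add zwitterionic HILIC, since arogenate also converts in the spectrometer. Expect two peaks at m/z 164.071 in negative mode, and rank the lines on the earlier one, confirmed with a phenylalanine standard.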